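A colony on a plate containing two drugs shows that two fungal cells, each resistant to one, have fused. It also shows that their product grew. Some mutants fuse normally under the microscope but yield few colonies, probably because the products arrest or die. Any assay with such a second hurdle can lose real positives.

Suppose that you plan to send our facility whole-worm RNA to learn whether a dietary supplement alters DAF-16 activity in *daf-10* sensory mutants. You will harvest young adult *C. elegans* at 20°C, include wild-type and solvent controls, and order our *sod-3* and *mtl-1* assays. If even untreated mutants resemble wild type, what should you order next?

Your order has a second hurdle too, since active DAF-16 registers only if it induces those genes, much as fusion registers only after growth. Stopping there could wrongly suggest that your supplement has nothing to act on.

These mutants need DAF-16 for most of their added lifespan without inducing either reporter. Why is unknown, but their signature mainly involves repressed targets going down. Ask us to add *dod-24*, *dod-17* and C32H11.4, and to report each direction separately. Send at least three biological replicates grown on identical bacteria. As these genes have other regulators, also send *daf-16* and *daf-12* nulls, each with and without the *daf-10* mutation. We will label a change DAF-16-dependent only when it diminishes without *daf-16* and the interaction is significant in a two-way ANOVA on ΔCt.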